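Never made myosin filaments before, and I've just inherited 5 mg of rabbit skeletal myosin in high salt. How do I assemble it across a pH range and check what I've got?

Lower the salt and it will assemble. Clarify the stock cold, then dialyse 200 µL portions at 0.5 mg/mL overnight at 4°C into 0.1 M KCl, 2 mM MgCl2 and 1 mM DTT. Use 20 mM MES for pH 6 and 6.5, MOPS for 7 and 7.5, and Tris for 8, adjusted cold. Dilution is quicker but generally gives shorter filaments. Keep a control in 0.5 M KCl.

Check by negative-stain EM, diluting to about 0.05 mg/mL in matching buffer and staining with 1% uranyl acetate. Look for bipolar filaments around 0.5 to 2 µm, generally shorter at higher pH. For yield, spin at 100,000 g for 20 minutes and compare supernatant and pellet by SDS-PAGE.

Run the inherited stock on a gel first, looking for intact heavy chain near 220 kDa.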